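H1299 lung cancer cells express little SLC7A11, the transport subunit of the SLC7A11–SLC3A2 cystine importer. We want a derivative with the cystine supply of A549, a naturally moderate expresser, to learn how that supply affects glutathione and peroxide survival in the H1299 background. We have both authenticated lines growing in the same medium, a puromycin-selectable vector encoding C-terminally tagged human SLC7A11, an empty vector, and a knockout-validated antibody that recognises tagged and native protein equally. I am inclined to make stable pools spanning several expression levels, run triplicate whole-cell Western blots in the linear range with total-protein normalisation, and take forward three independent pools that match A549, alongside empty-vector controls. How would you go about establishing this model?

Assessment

The quantity we want to match is cystine supply, so the question is whether equal SLC7A11 bands would mean equal transport. The antibody recognises both forms equally, and linear blots with total-protein normalisation should compare abundance fairly. Puromycin selection can stress cells and favour unusual survivors, but independent pools and empty-vector controls cover that reasonably well. The shared medium also removes differences in available cystine.

The tag is less easily dismissed. It sits on a cytoplasmic tail, where it could alter trafficking or turnover, and equal antibody recognition says nothing about either. Even with a harmless tag, SLC7A11 must pair with SLC3A2 to work at the surface. We are adding only one subunit, which must compete with LAT1 and other light chains for whatever SLC3A2 H1299 makes. A whole-cell lysate counts unpaired and internal protein along with working transporter, so a pool could match A549 on the blot while importing considerably less.

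The transporter also exports one glutamate for each cystine it imports. Moderate expression in complete medium is unlikely to cause severe glutamate depletion or disulfide stress, but the exchange makes uptake depend on intracellular glutamate, which need not be equal in these lines. Even matching surface protein would therefore not guarantee matching supply. If we then saw little change in glutathione or peroxide survival, we might blame the H1299 background when we had never delivered the intended cystine.

We should make the graded pools, but choose them by transport, keeping the blots as supporting evidence. We cannot predict the size of any mismatch, but the risk is substantial and affects the model's defining property. We would measure initial radiolabelled cystine uptake alongside A549, at the medium's cystine concentration and normalised to cell protein, with and without erastin to isolate this transporter's contribution. The three independent pools whose inhibitor-sensitive uptake matches A549 should then go forward with the empty-vector controls, even if their bands are stronger or weaker.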